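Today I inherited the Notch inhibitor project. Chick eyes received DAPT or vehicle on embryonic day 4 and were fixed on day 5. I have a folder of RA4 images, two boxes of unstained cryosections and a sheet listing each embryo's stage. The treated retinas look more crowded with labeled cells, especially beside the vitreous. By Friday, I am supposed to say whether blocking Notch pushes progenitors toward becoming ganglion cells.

A quick tally could announce a fate switch when the drug has simply produced more neurons of several kinds. RA4, like neurofilament-M, temporarily marks future photoreceptor, bipolar, horizontal and amacrine cells as well. I cannot trust the vitreal crowd either, since the last two migrate that way.

So I need the unstained boxes. I will choose stage-matched embryos and sections about 300 µm from the optic nerve head, then stain for Islet1 at 1:50 and Prox1 at 1:5,000, with DAPI. In thin confocal planes, I will count nuclei with Islet1 and no Prox1, from one retinal surface to the other.

Day 5 would normally precede detectable cholinergic amacrine cells, but DAPT can bring differentiation forward, and they would meet my criteria. I will therefore add choline acetyltransferase and drop anything positive. I also want to see no Islet1 overlap with AP2α in either group, although that cannot reveal cholinergic cells.

On Friday I will present a marker-based estimate of ganglion cells, with the RA4 images described separately as mixed young neurons and precursors.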